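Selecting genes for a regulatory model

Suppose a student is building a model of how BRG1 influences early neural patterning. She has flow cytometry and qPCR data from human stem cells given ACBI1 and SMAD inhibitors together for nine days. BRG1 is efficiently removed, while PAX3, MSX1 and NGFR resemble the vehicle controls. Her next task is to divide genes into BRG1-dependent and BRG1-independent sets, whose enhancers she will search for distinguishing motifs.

These data cannot yet define the independent set. A degrader supplied alongside a differentiation signal may act too late, however quickly it works. Whether this reflects residual protein or slowly changing chromatin is unresolved. Either way, responsive genes would be misfiled, and the motif search would inherit the error.

The remedy is to deplete first. Give 0.5 µM ACBI1 in pluripotency medium 24 hours before induction, verify on day 0 that BRG1 is gone while OCT4 and NANOG remain, and dose daily through day 9. Classify genes by comparing this culture with vehicle.

Two further series establish when each gene is sensitive. In one, treatment begins on day 0, 1, 2 or 3 and runs to harvest. In the other, it begins on day −1 and ends on one of those days, with BRG1 recovery confirmed. Dorsal transcripts can be expected to need less exposure than crest formation does.

Both series are worth running because the timing is known from only one line and protocol. Since ACBI1 also removes SMARCA2 and PBRM1, confirm assignments with SMARCA4 knockdown begun 72 hours before induction.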